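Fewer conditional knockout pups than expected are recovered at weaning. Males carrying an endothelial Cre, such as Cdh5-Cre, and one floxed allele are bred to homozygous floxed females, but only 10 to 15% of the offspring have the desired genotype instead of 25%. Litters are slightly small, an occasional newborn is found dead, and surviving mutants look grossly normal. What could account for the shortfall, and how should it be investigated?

The likeliest cause is partially penetrant death of mutants before or around birth, given the small litters and dead newborns. Survivors may look normal because they deleted the gene incompletely.

First tabulate all four genotypes by sire across at least 100 pups and run a chi-square test. Lethality depletes only the Cre-positive homozygous floxed class. If Cre-negative heterozygotes are equally scarce, suspect linkage between Cre and the floxed locus, which calls for a recombinant sire or another driver. Also genotype for the deleted allele, because germline recombination can cause miscalls in a two-primer assay. A deleted band in Cre-negative pups reveals this and means replacing the sire, whereas Cre-positive biopsies normally show one from their endothelium.

Next, set up timed matings and genotype four to six litters each at E12.5 and E18.5, counting resorptions. Look for hemorrhage, edema, blood-filled lymphatics and poor yolk sac vessels. If mutants are already missing, move back to E9.5 to E10.5. If they are all present at E18.5, check births early, genotype every carcass, and examine the heart, lungs and chest cavity for defects or chyle.

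Compare deletion in sorted endothelium from survivors and affected embryos, and check the fetal liver, since Cdh5-Cre also deletes in blood cells. If lethality is confirmed and adults are needed, use Cdh5-CreERT2 with postnatal tamoxifen, as the current survivors are a selected group.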